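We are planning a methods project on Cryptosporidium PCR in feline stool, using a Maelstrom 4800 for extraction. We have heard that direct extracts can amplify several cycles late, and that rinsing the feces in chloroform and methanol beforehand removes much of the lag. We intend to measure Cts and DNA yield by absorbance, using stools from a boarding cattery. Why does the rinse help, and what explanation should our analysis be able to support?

Most people would compare washed with untreated stool and credit any improvement to chloroform dissolving fat. That comparison tests the whole procedure. Washing does reduce the inhibitors reaching the extract, typically removing three to four cycles from a delay of about six. Lipid removal is one possible explanation, but mixing, discarding liquid and drying might help without chloroform.

We will therefore prepare three 100 mg aliquots per stool. One will be extracted directly. The second will receive 1 mL of 2:1 chloroform:methanol in a fume hood, with 30 seconds of hard mixing, 10 seconds of vortexing and a 5-minute spin at 2,000 rpm. Its liquids will be discarded and its solids dried at 40°C for 10 minutes before extraction. The third will get identical handling with water.

In target-free extracts, we will measure inhibition as the Ct of a fixed spike minus its mean Ct in water. Unspiked known positives will check for parasite DNA loss, which total absorbance cannot do. New detections could reflect less inhibition, better recovery or both.

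We will adopt the solvent wash if it shortens the delay and every known positive amplifies at least as early, and continue spiking negatives for residual inhibition.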